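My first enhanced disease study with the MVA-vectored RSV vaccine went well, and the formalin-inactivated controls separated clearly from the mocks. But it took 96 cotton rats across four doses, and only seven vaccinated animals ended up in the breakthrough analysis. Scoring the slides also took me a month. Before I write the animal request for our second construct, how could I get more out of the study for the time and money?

I'd put fewer doses where breakthrough actually happens and, if your challenge matched the vaccine, switch subgroup. With a potent vector, nearly every animal that seroconverts resists a matched challenge, and raising the inoculum tends only to add background alveolitis. For an A-based construct, try RSV B Wash 18537 at the usual 10^5 PFU. You need marginal doses too, since cross-protection blocks breakthrough at higher ones.

The gain is uncertain with MVA, especially if it carries B antigens, and the second construct may differ in potency, so stage it if you can. Run a small dose-ranging pilot, about four animals per dose, in two- to threefold steps around where those seven fell. Measure binding and neutralizing titers, aiming for about three quarters seroconverting, then challenge to see how many have both antibody and lung virus.

A reasonable request is 8 at the full dose, 16 at each of two low doses, and 8 each for formalin-inactivated, empty MVA and prior infection controls, totaling 64. Check those numbers against your observed alveolitis variance and the pilot's breakthrough fraction, and keep the positive control concurrent, with the same challenge strain.

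Also, analyze every vaccinated animal. Selecting on breakthrough discards data and can bias the comparison, since pathology can occur without recoverable virus. Make dose group the primary comparison, but also compare seronegative infected, seropositive infected and protected animals with each control, since pooling can hide enhancement. Then relate alveolitis to prechallenge titer and lung RT-qPCR. Running qPCR on banked lungs from the first study could recover information without any new animals.

For the slides, score one standardized section set per animal, blinded, with alveolitis as the primary endpoint and reference images for each grade. Have a second reader check about 20%. If you have a scanner, try QuPath on your already scored slides, and adopt it only if it reproduces your control separation. Otherwise, get a quote from a veterinary pathologist, which may well cost less than your month.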